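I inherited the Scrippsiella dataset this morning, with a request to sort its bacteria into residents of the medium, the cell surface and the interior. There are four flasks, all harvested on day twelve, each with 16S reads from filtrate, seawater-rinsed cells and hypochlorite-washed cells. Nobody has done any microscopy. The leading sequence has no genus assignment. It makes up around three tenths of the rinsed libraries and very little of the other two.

My first impulse is to file it under surface. But what would an internal bacterium look like here? If hypochlorite reached its DNA, it would dwindle. If it multiplied inside but had a more numerous stage outside, it would also dwindle. Four flasks cannot separate those possibilities from simple attachment, because each would repeat the same effect.

I therefore cannot turn the bleached-to-rinsed ratio into a proportion inside. Nor can I correct it, since internal DNA damage is only a proposed explanation resting on slender evidence.

What I can defend is enrichment in rinsed cells over filtrate. I will record the taxon as closely associated, leave its location unresolved, and list both percentages with all three explanations.

To get further, I need pictures. I will order a specific probe and an antisense control for fluorescence in situ hybridization, then inspect orthogonal confocal sections of many cells at several culture ages. While waiting, I will build a tree to look for obligately intracellular relatives and request 18S sequencing for overlooked hosts.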